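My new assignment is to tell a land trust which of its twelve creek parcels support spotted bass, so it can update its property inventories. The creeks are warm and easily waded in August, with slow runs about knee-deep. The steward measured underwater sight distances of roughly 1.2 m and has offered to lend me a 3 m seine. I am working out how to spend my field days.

Cloudiness lowers the chance of detecting a fish with a seine as well as by eye. Borrowing the net therefore would not buy me a way around the haze. For bass in open water, snorkeling can remain better at around 1 m visibility, and it commonly gives something like twice or three times the detections. Knee-deep runs strengthen the case, because depth helps a snorkeler up to about 0.4 m without helping the seine.

I will take a mask and cover 100 m per parcel, working upstream in good daylight. At 2 m per minute, that is 50 minutes each. I will walk and scan the shallowest patches, go back at least once, and write down clarity, depth, current speed and temperature. If visibility slips below 1 m, I will switch to capture.

I cannot assume that all bass behave alike, and fish tucked into rootwads could erase the advantage. I will seine after swimming on several parcels as a check. Twelve parcels will give imprecise detection estimates, so doubtful blanks get another visit and go into the inventory as "not detected."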